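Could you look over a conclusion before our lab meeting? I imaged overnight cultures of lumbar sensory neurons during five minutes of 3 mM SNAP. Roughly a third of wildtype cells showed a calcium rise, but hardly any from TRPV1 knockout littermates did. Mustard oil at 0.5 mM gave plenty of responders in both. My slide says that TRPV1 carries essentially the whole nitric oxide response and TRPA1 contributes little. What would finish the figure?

Hold that slide until you have compared deletion with acute blockade. Neurons lacking TRPV1 can also lose nearly all their TRPA1-mediated SNAP responses, and strong mustard oil can conceal that reduced sensitivity.

Give wildtype cultures vehicle, 1 µM BCTC to block TRPV1, or 100 µM AP-18 to block TRPA1, starting three minutes before SNAP. Score amplitude and percentage responding, separating onsets before and after about one minute. If the late responses survive BCTC but disappear with AP-18, TRPA1 carries them, and your knockout probably has an impaired partner channel. Confirm that BCTC removes the early responses.

Next, attempt a rescue with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS, alongside untreated knockout cells. A partial return of late responses would show that they can occur without TRPV1. Sensitized double knockouts should stay at background while responding to ATP.

You need these checks because support for this dependence is limited and findings vary among labs. Pilot any other agonist separately, since even weak ones such as lidocaine still activate many TRPV1 knockout neurons.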